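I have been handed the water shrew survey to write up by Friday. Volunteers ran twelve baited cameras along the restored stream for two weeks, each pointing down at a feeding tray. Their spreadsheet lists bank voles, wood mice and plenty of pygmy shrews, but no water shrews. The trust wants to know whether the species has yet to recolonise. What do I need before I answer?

I need to know how often these stations record water shrews where they definitely live. Pygmy shrews cannot tell me that, since their relatives might ignore the trays. I will get p by dividing independent water shrew visits by working camera-nights on occupied streams, then report P = 1 − (1 − p)^168 as our chance of detecting them. If P is low or unobtainable, my answer is "inconclusive". Experience with cameras differs between groups, so ours may be fine, but I must check on an occupied stream first.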